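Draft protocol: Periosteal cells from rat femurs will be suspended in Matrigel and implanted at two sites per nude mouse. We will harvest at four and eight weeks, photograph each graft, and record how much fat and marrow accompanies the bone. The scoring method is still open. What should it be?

Comments: Rejection of rat cells is the natural worry, but nude hosts are chosen to tolerate such grafts.

The harder matter is recognising simple shapes in a mixture. Anything with a similar contour joins the tally, as when stained blobs beside pollen are counted as viable grains. Here, clear vacuoles that are probably residual Matrigel can imitate fat even at eight weeks, and inflammatory cells can imitate marrow. Morphology at a glance would overstate both.

1. Set aside frozen tissue for Oil Red O, because paraffin processing extracts lipid.
2. Stain for perilipin too, running fat-containing tissue through both procedures.
3. Score adipocytes only where a positive rim is backed by lipid staining.
4. Compare cavities with native marrow for blood precursors, megakaryocytes and sinusoids, and check that these are present once inflammation has subsided.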